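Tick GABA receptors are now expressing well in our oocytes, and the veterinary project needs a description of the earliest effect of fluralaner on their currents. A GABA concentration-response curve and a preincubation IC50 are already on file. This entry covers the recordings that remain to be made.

1. Leave the direction open, because allosteric antagonists can potentiate first. On fly RDL with low GABA, lotilaner gives roughly 130% of control initially, then 70%. Ticks need their own test.
2. Give unexposed cells five GABA pulses at EC10 or below, leaving headroom.
3. Introduce drug and GABA together, since preincubation hides first contact.
4. Divide each pulse's peak and end currents by the last control's. Averaging pulses could cancel opposite effects.
5. Check delivery with fipronil, which should inhibit immediately, and an inactive enantiomer, which should change little.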